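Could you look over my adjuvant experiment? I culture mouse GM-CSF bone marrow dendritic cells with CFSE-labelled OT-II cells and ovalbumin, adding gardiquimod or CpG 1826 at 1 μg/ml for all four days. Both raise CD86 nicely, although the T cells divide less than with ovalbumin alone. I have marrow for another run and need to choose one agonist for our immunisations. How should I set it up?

Most people would add IL-2 or a nitric oxide synthase inhibitor, but expect little from either. These agonists induce both nitric oxide and prostaglandin E2 (PGE2), which arrest T cells, so you need to block both pathways.

Plate vehicle, gardiquimod and CpG with and without 25 μg/ml ovalbumin. From setup, give each condition four arms: solvent, 40 μM L-NMMA, 10 μM indomethacin, and both drugs. Add uninhibited wells with 0.1 μM cognate peptide in case both agonists abolish the protein response.

On day four, read CFSE dilution, live counts and CD4 death, and assay nitrite and PGE2. Divide each response by ovalbumin alone in the matching arm, because the drugs lift that baseline too.

The double block estimates stimulation, while the solvent arm shows suppression. Don't simply pick the rescued winner. The agonist with milder suppression and lower mediator levels without drugs may expand T cells better in mice. Evidence for that link is thin, so take both into a small immunisation without inhibitors and count around day eleven.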